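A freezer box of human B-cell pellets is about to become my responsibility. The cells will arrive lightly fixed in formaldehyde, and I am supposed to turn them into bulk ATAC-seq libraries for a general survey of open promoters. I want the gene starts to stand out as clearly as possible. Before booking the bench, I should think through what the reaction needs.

My reads will come from Tn5 inserting adapters into accessible DNA, and fixation weakens their concentration at transcription start sites. If I use the familiar 37 °C, I accept that whole loss. Fixed human B cells regain part of it at 55 °C, with about 1.5 times the start-site enrichment, whereas native nuclei get worse. I'll pay in extra mitochondrial reads, and the fraction of reads in peaks will barely register the benefit. Since these pellets are fixed and promoters are my target, I'm tagmenting at 55 °C for 30 minutes.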